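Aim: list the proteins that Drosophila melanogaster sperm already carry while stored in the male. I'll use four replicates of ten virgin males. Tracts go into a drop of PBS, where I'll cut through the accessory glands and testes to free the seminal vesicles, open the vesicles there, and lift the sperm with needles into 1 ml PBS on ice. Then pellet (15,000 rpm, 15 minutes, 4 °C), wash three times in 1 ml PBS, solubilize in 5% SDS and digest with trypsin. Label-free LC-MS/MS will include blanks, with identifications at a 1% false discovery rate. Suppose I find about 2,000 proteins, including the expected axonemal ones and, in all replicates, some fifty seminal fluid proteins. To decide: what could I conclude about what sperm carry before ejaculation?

I could conclude that I have a broad sperm proteome, but not that stored sperm already carry those fifty seminal fluid proteins. Cutting the accessory glands releases their concentrated secretion into the very drop where I then open the vesicles. The sperm would meet seminal fluid during dissection, much as they do at ejaculation.

Three washes will remove most free protein, but some seminal proteins bind sperm, as sex peptide does, and sticky aggregates will pellet with them. All four replicates share this exposure, so agreement cannot establish origin. Blanks won't reveal it either, and the 1% false discovery rate only addresses whether the identifications are correct. Axonemal and other internal proteins remain secure, while the seminal ones could be resident, acquired in the drop, or both.

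I'll change the dissection to remove the seminal vesicles intact without puncturing the glands, rinse them, and open them in fresh PBS with clean needles, discarding any tract that leaks. Seminal proteins that persist in those preparations would be credible candidates for association before ejaculation.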